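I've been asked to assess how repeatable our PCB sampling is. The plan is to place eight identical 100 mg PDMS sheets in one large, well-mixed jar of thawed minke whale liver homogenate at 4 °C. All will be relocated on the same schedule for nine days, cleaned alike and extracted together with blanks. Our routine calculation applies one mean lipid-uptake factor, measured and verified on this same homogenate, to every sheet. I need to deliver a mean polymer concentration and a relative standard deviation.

My first thought is whether one factor can serve all eight sheets. Silicone absorbs lipid, and the PCBs in that lipid raise the apparent polymer concentration. A shared value becomes a problem when it spans organs with different gains. In marine mammal homogenates like this, brain gives about half the weight gain of kidney despite being fattier, so pooling those two would hide a real difference between their sheets.

Here I have one liver, one well-mixed jar and identical sheets treated alike. There is no organ difference for the mean to conceal, whether such differences come from lipid type or from clinging water and residue. The factor was also verified on this very homogenate, so I am not borrowing it from another tissue. Any remaining variation between sheets belongs in the repeatability figure I have been asked for.

That leaves the ordinary procedure.

1. I will record the clean, dry mass, m, of each sheet and confirm that the jar holds enough tissue to keep PCB depletion below 5%.
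2. I will equilibrate all eight at 4 °C for the nine days, relocating them together.
3. I will wipe them, rinse them briefly with water, dry them and extract them alongside the blanks.
4. I will subtract the blank from each congener amount to obtain A.
5. I will calculate C = A / [m(1 + Kf)], where K is the congener's lipid/PDMS partition coefficient and f is the mean fractional gain behind our routine factor.
6. For each congener, I will take the mean of the eight results and express their standard deviation as a percentage of it.

The common factor scales the mean and the standard deviation equally, leaving the relative standard deviation unchanged. I will keep the routine calculation and use the one shared gain for all eight sheets.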